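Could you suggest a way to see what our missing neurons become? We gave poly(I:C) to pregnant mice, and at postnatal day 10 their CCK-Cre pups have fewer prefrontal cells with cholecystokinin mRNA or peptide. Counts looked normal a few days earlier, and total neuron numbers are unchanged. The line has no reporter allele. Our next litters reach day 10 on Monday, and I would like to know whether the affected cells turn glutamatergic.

The marker vanished only days ago, so those neurons may still contain Cre, which cholecystokinin staining cannot reveal. Stain exposed and control day 10 sections for Cre protein alongside the peptide, and separately alongside the mRNA. Calculate each pup's marker-negative share of Cre-positive cells. A raised share with steady Cre totals indicates access. In that case, inject a Cre-dependent herpes simplex reporter on Monday, collect on Thursday, and score GABA and VGLUT1 in every labeled cell. Include Cre-negative pups to measure leak. Retention is thinly documented, so restain before trying later ages.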